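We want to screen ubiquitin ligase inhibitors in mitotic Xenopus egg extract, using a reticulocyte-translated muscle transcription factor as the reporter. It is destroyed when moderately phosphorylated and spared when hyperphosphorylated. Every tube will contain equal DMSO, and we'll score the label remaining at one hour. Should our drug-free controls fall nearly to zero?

Solvent effects won't confuse the comparison, since DMSO is matched throughout.

I would look instead at the reporter's exposure to reactive conditions beforehand, which can leave a product different from the one intended. Acid used to unmask a group on an electron-rich ring, for example, can also strip off its bromine, probably by reversing the bromination.

Your lysate can similarly phosphorylate the reporter while making it, helping more reach the hyperphosphorylated form that survives. So your controls may level off well above zero, narrowing the window and hiding weak inhibitors.

Before screening, incubate some translation with bead-bound alkaline phosphatase for 30 minutes at 37°C. Clear the beads with a desalting spin column, and desalt an untreated portion as well. Compare the two in one extract, with and without proteasome inhibitor, and use the treated reporter if it widens the window.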